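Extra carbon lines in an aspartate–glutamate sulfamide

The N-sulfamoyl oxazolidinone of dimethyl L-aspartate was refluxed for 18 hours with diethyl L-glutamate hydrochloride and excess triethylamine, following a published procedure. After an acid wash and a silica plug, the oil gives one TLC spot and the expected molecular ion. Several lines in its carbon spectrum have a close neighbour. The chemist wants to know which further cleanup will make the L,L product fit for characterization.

Treat the paired lines as a probable second diastereomer, which could be as much as half of the oil. Even under published conditions, hot base can scramble these α-centres, probably by reversible deprotonation. The epimer has the same mass, survives acid washing and is unlikely to be removed by a plug.

Look for pairing at the α, β and carbonyl carbons, allowing for some overlap. Integrate resolved methoxy or NH proton signals, or use HPLC. Spike in a reference made with D-glutamate ester to confirm the assignment and the separation, and use LC-MS to exclude symmetrical sulfamides.

If the epimer is present, remake the compound so that heat and base never meet.

1. Heat the aspartate ester hydrochloride, about 2 M in acetonitrile, with 3.3 equivalents of sulfuryl chloride for 24 hours between 60 °C and reflux. Add no base, and trap the acidic gases.
2. Evaporate, stir with ether for an hour, filter and concentrate. Use this crude sulfamoyl chloride directly.
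3. Dissolve it at about 0.14 M in dichloromethane with 1.1 equivalents of the glutamate ester hydrochloride, and cool in ice.
4. Add about 1.3 equivalents of triethylamine last. Neutralizing all the acid takes about 2.1, so add more, cold, if conversion stalls.
5. Stir for 30 minutes at room temperature, wash with 1 M hydrochloric acid and brine, and chromatograph. Expect roughly three quarters of the theoretical yield from the coupling.

The evidence for scrambling is limited, and its cause has not been tested. Measure the ratio in the new batch too, both before and after the column, since chromatography can hide what the reaction produced.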